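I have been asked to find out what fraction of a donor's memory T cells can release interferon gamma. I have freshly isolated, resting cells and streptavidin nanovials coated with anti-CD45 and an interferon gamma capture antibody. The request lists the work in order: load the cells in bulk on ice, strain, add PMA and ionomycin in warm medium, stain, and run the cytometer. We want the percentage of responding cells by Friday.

Does loading need any special protection? With plasma cells it would. They arrive already secreting, and even on ice they release enough IgG into the crowded suspension to label their neighbors' nanovials. For those cells I would add soluble anti-IgG beforehand and wash it out before warming.

My T cells are resting, however, and first meet their stimulus after straining. They will release essentially no interferon gamma during loading, so a blocker would have nothing to intercept. I will load them in the ordinary way.

1. I will remove dead cells and debris, then wash and chill the cells and suspend about 250,000 in 50 µL.
2. I will add them to about 350,000 concentrated nanovials and pipette throughout the pellet for 30 seconds on ice.
3. I will add 1 mL of cold, biotin-free medium and leave the tube undisturbed on ice for an hour.
4. I will collect the nanovials on a 20 µm strainer and rinse twice with 1 mL of cold buffer to remove free cells.
5. I will invert the strainer, flush with 2 mL into a buffer-precoated tube, and spin at 300 × g for five minutes at 4 °C.
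6. I will split the sample into warm medium with and without stimulant and incubate at 37 °C with gentle rotation. These cells need time to start making cytokine, so I will sample over several hours and choose a point before the signal saturates.
7. I will wash, stain on ice for captured interferon gamma and viability, and gate on nanovials holding one live cell.

The unstimulated portion will set my threshold, and I will compare empty nanovials with some that never met cells as a routine background check. Then I can report the percentage above threshold, less the unstimulated background.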